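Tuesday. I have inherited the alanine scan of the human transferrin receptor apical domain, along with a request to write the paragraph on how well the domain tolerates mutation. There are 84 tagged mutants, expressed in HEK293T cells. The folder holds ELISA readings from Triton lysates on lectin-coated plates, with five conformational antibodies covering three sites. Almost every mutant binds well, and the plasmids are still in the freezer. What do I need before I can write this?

The paragraph would be about a receptor in a membrane, but all my readings come from whatever dissolved in Triton and stuck to lectin. That treatment might change epitope exposure or enrich a well-behaved fraction. On cells, the same rule could flag several times as many mutants. The evidence for such gaps is slim and their cause is unsettled, so I can't adjust the count on paper. I need those plasmids.

First I'll check that lysate and antibodies were titrated into the linear range on wild type, since saturation could hide partial defects. Then I'll recalculate everything as 100 × (mutant − mock)/(wild type − mock). Anything with a tag signal under about 40% of wild type goes aside. Among the rest, I'll flag possible global misfolding wherever all five antibodies are under 50%.

The main job is to run that panel by flow on fixed, permeabilized cells, with titrated antibodies, wild type above five times background, and identical cutoffs. I'm tempted to retest only the few failures, but any missed defects are among the passes. I'll do all 84. If time forces me to sample, conserved and buried positions must stay in.

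Next I'll label each mutant retained in both, impaired in both, or format-dependent, and see whether the labels cluster on the structure. Replicates should separate real disagreement from wobble around 50%. For real disagreements I'll measure surface delivery, because flow can mislead too. Poor transferrin uptake would tell me a residue matters, though it wouldn't prove misfolding.

If anyone wants epitopes, I'll take candidates from unflagged mutants with under 25% binding for one antibody and over 75% for its noncompeting controls, then check whether they merely prop up the site from behind.

For today, I can write that most mutants retained antibody binding after solubilization and lectin capture. The sentence about tolerance has to wait.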